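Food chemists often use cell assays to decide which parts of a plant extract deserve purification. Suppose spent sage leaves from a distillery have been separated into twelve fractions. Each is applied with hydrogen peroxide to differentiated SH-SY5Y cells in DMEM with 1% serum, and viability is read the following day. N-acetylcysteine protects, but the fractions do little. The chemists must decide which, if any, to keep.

The customary rule is to discard inactive fractions whenever the positive control works, but this trusts a control that cannot detect masking by the medium. DMEM with 1% serum can hide protection that is visible in Neurobasal without pretreatment, whereas N-acetylcysteine protects in either. Fractions should therefore be compared in two media before any are discarded.

1. Differentiate the cells for six days in 10 µM retinoic acid.
2. A day before exposure, transfer one set to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Give the other high-glucose DMEM with 1% serum. This is the essential step, and scarce fractions should go to the Neurobasal set first.
3. Construct a peroxide dose curve in each medium and include doses that injure equally. A shared dose may be roughly twice as damaging in Neurobasal, leaving more room for rescue.
4. Check each fraction alone for toxicity in every medium and differentiation state used.
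5. Apply fractions and peroxide together for 24 hours. Use small dilution steps, since protective ranges can be narrow. Include 1 mM N-acetylcysteine and the medium-sensitive reference, 5 µM carnosic acid.
6. Read WST-1 and LDH, with cell-free wells to reveal interference from plant pigments and reducing agents.
7. Within each medium, express protection as 100 × (fraction with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals. Test the fraction-by-medium interaction, as significance in just one medium does not demonstrate a difference.

If carnosic acid fails in Neurobasal, examine its stock and the injury severity before accepting other negatives. Describe fractions tested only in DMEM as showing no detectable protection in that medium at that injury level.

The basis for this practice is slim, amounting to one responsive pure compound, and the cause is unknown. The paired plates will show whether it extends to these mixtures. Any activity found applies only to the cells, medium and insult used.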